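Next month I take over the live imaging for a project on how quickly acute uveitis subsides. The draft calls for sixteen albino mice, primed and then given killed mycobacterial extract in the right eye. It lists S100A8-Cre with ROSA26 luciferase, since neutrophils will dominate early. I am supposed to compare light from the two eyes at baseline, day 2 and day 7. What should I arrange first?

The pairing of S100A8-Cre with live imaging is what catches my attention. In this model it gives no reliable acute contrast between eyes, plentiful neutrophils notwithstanding. Masking by skin light and impaired luciferase are both only candidate explanations, and I can act without choosing between them. LysM-Cre gives modest contrast that tops out near day 2.

I will leave left eyes uninjected, add primed PBS shams, and score right minus left after dividing each by head fur flux. That gives me a relative, broadly myeloid measure. First, I am changing the cross to LysM-Cre.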